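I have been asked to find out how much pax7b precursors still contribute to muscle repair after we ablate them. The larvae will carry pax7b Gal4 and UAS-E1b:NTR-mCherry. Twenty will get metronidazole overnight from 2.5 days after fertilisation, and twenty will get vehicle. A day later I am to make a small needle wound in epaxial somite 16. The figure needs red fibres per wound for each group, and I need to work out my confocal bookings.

My first instinct is to book one session after wounding and count every red fibre. That would overstate the precursor contribution and make the ablation look weak. Bench experience is that wounding ablated larvae turns fibres red quickly and temporarily. How many are affected, and for how long, is unknown, so I cannot subtract a fixed number or simply wait it out. Ablation leaves so few new red fibres at two days that even a handful matters. My vehicle group will not warn me, and neither would unwounded larvae, because the effect needs both ablation and injury.

What I need is a history for each fibre.

1. I will house larvae individually and take a 3D stack of somite 16 and its neighbours before wounding, since many superficial fibres can already be red.
2. I will image those same somites at about two hours, one day and two days, with unchanged settings in both groups.
3. I will score a fibre as new only if it gains label after the first few hours and keeps it. The vehicle larvae will show me the expected timing.
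4. Fibres that redden early and fade will get their own column. Fast-moving phagocytes carrying red debris will stay out of my precursor counts. These exclusions are workable, but their effect on accuracy is unknown, so I will show counts with and without them.
5. I will judge survival from intact red mononucleate cells against vehicle, expecting to lose most but not all. A second reporter under the same driver will reveal cells that the nitroreductase transgene misses.
6. If early label persists or turns up in vehicle larvae, I will try imaging every ten minutes for a merging cell before excluding it, because real fusion also fills a fibre within minutes.

I am booking four sessions. The figure will show new, lasting red fibres at two days, described as the labelled precursors' contribution, with transient fibres alongside.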